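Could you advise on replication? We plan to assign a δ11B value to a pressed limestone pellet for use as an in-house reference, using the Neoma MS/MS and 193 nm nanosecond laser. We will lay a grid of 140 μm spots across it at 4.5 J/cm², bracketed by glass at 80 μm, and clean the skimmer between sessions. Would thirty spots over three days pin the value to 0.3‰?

Before counting spots, notice that every replicate repeats the same difference in treatment between the material and its calibrant. Averaging shrinks random scatter, but an error built into the comparison comes back intact each time.

Yours is the beam width. On this system, carbonate ablated with a broader beam than the glass reads high, possibly because the aerosol is coarser. That is the reverse of the drop familiar from older instruments and expected from plasma loading. Your thirty spots could agree beautifully on too heavy a value, and later sessions that were accurate would seem to be running low.

Put pellet and glass at the same diameter, 80 μm if that yields about 40 mV of 11B on 10^11 Ω amplifiers, with identical fluence, repetition rate and mode. Your pellet may ablate twice as fast as the glass, but resist shrinking its spot to even out the mass, since equal widths still do best. Avoid borrowing a correction for 140 μm, as the rise is thinly documented and depends on the material. Ten spots on each of three days is then a sensible start. Include an independently characterised carbonate pellet daily, and judge whether you have reached 0.3‰ from the scatter between days, that pellet's offset and the uncertainty of the reference values.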